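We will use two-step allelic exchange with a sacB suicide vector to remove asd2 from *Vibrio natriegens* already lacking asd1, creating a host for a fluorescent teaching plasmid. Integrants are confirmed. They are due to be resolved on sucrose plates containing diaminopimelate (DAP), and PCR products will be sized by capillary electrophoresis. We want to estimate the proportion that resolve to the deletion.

Before sucrose selection, integrants will receive a compatible plasmid that constitutively expresses asd1 and lacks the exchange arms. DAP supplementation apparently fails to replace synthesis in this organism, regardless of editing method. Without complementation, cells resolving to the deletion would probably die, leaving revertants and sucrose escapers that mimic poor recombination.

We will calculate the deletion fraction among complemented, resolved colonies, using primers outside the arms and confirming by sequencing. Because failed rescue has not been shown directly, empty-vector integrants will also be resolved on DAP. Deletions arising only with asd1 would support that explanation.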